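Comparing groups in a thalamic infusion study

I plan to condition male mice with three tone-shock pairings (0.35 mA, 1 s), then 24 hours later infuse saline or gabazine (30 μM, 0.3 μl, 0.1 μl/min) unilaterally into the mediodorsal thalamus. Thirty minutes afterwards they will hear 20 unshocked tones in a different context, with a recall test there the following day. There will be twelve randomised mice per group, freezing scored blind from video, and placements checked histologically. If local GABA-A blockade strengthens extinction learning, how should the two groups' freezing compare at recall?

The recall test carries the inference here, so the main question is whether anything besides extinction learning could lower freezing on that day. Disinhibiting the mediodorsal thalamus could alter arousal, anxiety or movement, and a restless mouse freezes less whatever it remembers. That could matter during the 20 tones, which begin only 30 minutes after infusion. To explain a difference at recall, however, the effect would have to last a full day. Gabazine is a reversible antagonist, and you are giving just 9 pmol locally, so it should have cleared long before then. A lasting disturbance, such as one following seizures, is possible but unlikely from this small unilateral infusion. Movement before the first recall tone, which your videos will already capture, would help reveal one.

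A second possibility is state dependence, since the treated mice learn extinction under the drug and retrieve it without. That would tend to raise their recall freezing, masking a benefit. It would need a substantial change in internal state, which is less likely with a local infusion than with systemic dosing. There is also the chance of a floor, because your conditioning is fairly mild. But controls would have to freeze hardly at all the next day, and one extinction session usually leaves appreciable freezing after overnight recovery.

If GABA-A blockade strengthens extinction learning, the gabazine group should freeze less than the saline group at recall. The difference should be clearest over the first few tones, before the test itself produces further extinction. You may also see a faster decline during training, but the drug-free comparison is the better evidence, and your design supports it as planned.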